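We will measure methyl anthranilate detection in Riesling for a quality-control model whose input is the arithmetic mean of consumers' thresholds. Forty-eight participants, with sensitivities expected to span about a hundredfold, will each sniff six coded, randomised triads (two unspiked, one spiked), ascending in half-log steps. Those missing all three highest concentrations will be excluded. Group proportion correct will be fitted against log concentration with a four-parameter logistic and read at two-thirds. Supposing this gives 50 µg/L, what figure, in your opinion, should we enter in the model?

Your readout responds to both detection and guessing. With nothing detectable, a third of answers would still be correct, so two-thirds correct marks the concentration at which about half the panel detects the spike. Riesling's own aroma may mask it, but that properly belongs in a threshold for this wine.

The pooled 50 µg/L therefore approximates the median threshold, or the geometric mean if thresholds are log-normal. Your model needs the arithmetic mean, which insensitive people pull upwards. Treating the hundredfold span as covering about 95% of consumers gives a standard deviation of 0.5 log units, making the arithmetic mean roughly 1.9 times the median.

The exclusion rule adds a probably smaller downward bias. Someone who smells nothing misses all three top concentrations about 30% of the time, so you discard some of the people who most influence the mean, while others pass by luck.

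I would enter about 100 µg/L provisionally, as entering 50 would understate the mean roughly twofold. For the final figure, fit a log-normal distribution of individual thresholds to all 48 participants, allowing for guessing and thresholds above your range, and calculate its arithmetic mean.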